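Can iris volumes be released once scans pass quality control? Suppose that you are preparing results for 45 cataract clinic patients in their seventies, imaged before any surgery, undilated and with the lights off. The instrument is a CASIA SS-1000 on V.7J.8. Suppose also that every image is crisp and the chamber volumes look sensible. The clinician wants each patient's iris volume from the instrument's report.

Crisp images and sensible chamber volumes do not vouch for the iris outline. This software gets the chamber to about 1% above expert tracing while leaving the iris about 3 µL, or 7-10%, short on average.

To find the fault, display the outlines and look at both ends of the iris. The root will be wrong on almost all slices, and the pupil margin on around half or more. The software may define these edges differently from a human reader.

To fix it, work through each eye's 128 slices in the built-in editor. Carry the iris out to where it meets the ciliary body and in to the pupil margin. Shift the angle recess to the apex of the angle, tidy the posterior iris and anterior lens surfaces wherever they wander, and recalculate both volumes.

Do not simply add 3 µL to each report. Some eyes lose much more than others, and those individual errors would remain. Release each patient's iris volume only after editing and recalculation.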